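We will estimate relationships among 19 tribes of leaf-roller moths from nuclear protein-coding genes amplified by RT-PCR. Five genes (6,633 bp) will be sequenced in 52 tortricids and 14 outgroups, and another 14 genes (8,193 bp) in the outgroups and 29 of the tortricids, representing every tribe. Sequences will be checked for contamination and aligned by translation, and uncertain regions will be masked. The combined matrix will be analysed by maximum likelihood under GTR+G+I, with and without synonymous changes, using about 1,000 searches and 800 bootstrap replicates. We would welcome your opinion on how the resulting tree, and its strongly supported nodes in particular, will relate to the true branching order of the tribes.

The most obvious inequality among your taxa is coverage, since 23 tortricids lack about 55% of the matrix. Missing blocks can mislead when taxa share little sequence or when a single model fits genes with very different rates poorly. Here, however, everyone shares 6,633 bp, and every tribe has a representative with all 19 genes. The gaps are much more likely to lower support for a few placements than to create strongly supported false relationships among tribes.

Base composition may also differ among lineages, especially between ingroup and outgroups. That error does not average away with more sites, because GTR+G+I assumes a common composition. However, most such bias lies in synonymous changes, which you remove in one analysis, and 14 outgroups help to stabilise the root. To mislead both analyses, convergence would have to be substantial at the amino acid level too, which is unlikely for conserved nuclear genes within one family.

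Finally, concatenation assumes that the genes share a history. Incomplete lineage sorting could favour a wrong resolution where tribes split in very quick succession, but with 19 genes such branches will usually show weak or unstable support.

I therefore expect the tree to be a good estimate, with its strongly supported nodes very largely matching the true branching order, especially those recovered both with and without synonymous changes. A few short branches will probably remain unresolved. Treat any strong conflict between the two analyses as unsettled, and proceed with the design as it stands.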